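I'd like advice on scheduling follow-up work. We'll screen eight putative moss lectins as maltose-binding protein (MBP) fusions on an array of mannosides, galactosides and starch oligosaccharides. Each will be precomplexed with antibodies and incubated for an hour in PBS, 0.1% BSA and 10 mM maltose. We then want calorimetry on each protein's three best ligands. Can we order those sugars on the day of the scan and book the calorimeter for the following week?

That timetable trusts the ranking, and the ranking trusts a soluble blocker to keep a shared tag away from printed compounds that it likes better. Blockers in that position tend to erase the weak interactions and spare the strongest, probably assisted by the many contacts that an antibody cluster can make with a dense spot. What survives is a tidy family of related hits, which looks very convincing.

In your screen, starch oligosaccharides could reach the top three for any weak or inactive lectin, pushing real ligands off the order. Calorimetry on the same fusions, dialysed free of maltose, could even seem to confirm them, because MBP would bind there too.

Put a control day ahead of the screen, and change the buffer. Despite standing some 10,000-fold above its Kd, 10 mM maltose can leave MBP on maltotriose and longer maltodextrins. Replace it with maltotriose, which binds about six times as tightly, using 10 mM during preincubation and binding and 1 mM in all washes. On the control day, run MBP alone at the fusions' molarity with the same antibodies. Its starch spots should be bright without competitor and blank with it. Once they are, book the calorimeter, and order only glycans that are positive in every replicate spot and absent from the blocked control.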